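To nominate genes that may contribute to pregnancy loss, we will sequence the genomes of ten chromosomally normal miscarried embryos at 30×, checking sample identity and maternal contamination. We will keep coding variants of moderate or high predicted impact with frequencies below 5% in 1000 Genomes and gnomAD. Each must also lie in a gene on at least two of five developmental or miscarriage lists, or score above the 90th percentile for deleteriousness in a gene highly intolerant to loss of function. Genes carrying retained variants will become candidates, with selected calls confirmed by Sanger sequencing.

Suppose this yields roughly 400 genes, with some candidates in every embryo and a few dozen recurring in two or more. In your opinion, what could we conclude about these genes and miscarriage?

We could conclude that these embryos carry variants passing the filter, but not that the genes are associated with miscarriage. Ten healthy people would probably give a list of similar size.

A typical genome contains very roughly a thousand protein-altering variants below 5% frequency. Developmental lists and loss-of-function-intolerant genes together cover a substantial share of the genome, so retaining a few dozen variants per person is unsurprising. Intolerance to loss of function also does not make every high-scoring missense change harmful.

Recurrence adds little. A variant at 4% frequency has about a one-in-five chance of appearing in at least two of ten people, and long genes readily collect different variants. Developmental relevance is built into the selection, while Sanger sequencing confirms only that a variant exists.

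The study needs ancestry-matched controls processed identically, with repeated sets of ten showing the expected gene counts and recurrence. Parental sequencing and much stricter frequency limits would help identify damaging de novo or biallelic variants. Those could be worthwhile individual leads, although establishing association would require a far larger cohort.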